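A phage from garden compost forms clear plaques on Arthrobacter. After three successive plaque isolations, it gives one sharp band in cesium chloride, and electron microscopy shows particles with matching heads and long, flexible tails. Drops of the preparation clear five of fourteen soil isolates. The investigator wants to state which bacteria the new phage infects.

Suppose the tube holds two phages, P and Q, and work out what each observation would be. A gradient sorts by density, so similar densities give one band. Microscopy resolves size and shape, so similar particles give one morphotype. Picking separates P from Q only if they travel independently, so an associated pair can survive all three rounds. Finally, a lawn clears if either member lyses it.

One phage and two phages can thus give identical observations, and the five strains must be credited to the stock. Such persistence does occur, although evidence on its frequency and cause is thin.

The possibilities differ in their DNA. Deeply sequence nuclease-treated particles from the assayed stock and assemble all clean reads de novo. Count complete genomes with their own terminase, portal and capsid genes, and examine unmapped reads. One genome explaining essentially all viral reads supports one phage. If there are several, run PCR specific to each on fresh single-plaque lysates. Propagate and resequence single-marker lysates, and report inseparable markers as co-occurring phages. Confirm each host by a rise in titer, adding genome-specific quantitative PCR for a mixture to identify which member multiplies.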